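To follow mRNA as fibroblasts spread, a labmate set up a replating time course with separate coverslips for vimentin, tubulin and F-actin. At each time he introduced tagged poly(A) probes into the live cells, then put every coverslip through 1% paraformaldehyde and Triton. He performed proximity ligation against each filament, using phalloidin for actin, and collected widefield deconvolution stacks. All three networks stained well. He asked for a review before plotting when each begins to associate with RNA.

Pick a fixative for each protein, and above all repeat the vimentin series with methanol and acetone. Paraformaldehyde can miss mRNA–vimentin contacts whether it is made in PBS or BRB80, although the network stains normally. The usual worry about methanol extracting RNA should not decide the matter, because probes hybridized in live cells show no detectable loss of signal.

1. Return the cells to growth medium for 15 minutes after probe delivery.
2. Treat vimentin and tubulin coverslips with methanol for 10 minutes, followed by acetone for 2 minutes. Undiluted solvents at −20 °C and three PBS washes are customary.
3. Keep actin coverslips in 1% paraformaldehyde in PBS for 10 minutes, followed by 0.2% Triton X-100 for 5 minutes, since methanol spoils phalloidin binding.
4. Titrate antibodies in the ligation assay, beginning two- to twentyfold more dilute than for immunofluorescence.
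5. Using whole-cell stacks, divide puncta by RNA probe volume. Also report the percentage of probe volume that overlaps ligation signal.
6. Before restarting the time course, compare fixatives on these ligation measures, since staining can hide the difference. Use about 30 cells each at one time point, repeat the comparison, and watch probe volume for RNA loss.
7. Under each fixative, include untagged probes, aiming for roughly 0.2% overlap or less. Also depolymerize the filament, which should remove nearly all signal. For vimentin, apply 6 mM acrylamide for 4 hours.
8. Adopt the condition with the strongest specific signal that preserves both RNA and filaments.

Step 6 deserves the most care. The vimentin evidence is limited, the microtubule evidence is only qualitative, and 4% paraformaldehyde is untested. Crosslinking may hide epitopes, but the change in permeabilization could also contribute.

Finally, plot each filament against its own starting value. Labeling is incomplete and the preparations differ, so the curves do not give absolute shares of the cell's mRNA.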